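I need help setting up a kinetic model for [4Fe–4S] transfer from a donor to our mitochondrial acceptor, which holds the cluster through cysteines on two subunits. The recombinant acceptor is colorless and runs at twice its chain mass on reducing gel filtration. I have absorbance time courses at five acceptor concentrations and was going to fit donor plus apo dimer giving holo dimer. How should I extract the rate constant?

First strip the acceptor of metals and size it again, because the reactant in your scheme may be a purification artifact. Zinc or another stray ion can link the cluster cysteines without adding color or yielding to reductant. Your traces could then reflect metal displacement, while the true apo protein is monomeric.

Leave the acceptor in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0, overnight at room temperature. Compare equal concentrations of treated and untreated material on one calibrated column in degassed, reducing buffer. If the peak moves to monomer, confirm that a folded mutant with alanines at the bridging positions is monomeric regardless of treatment. Also confirm that anaerobic reconstitution, after chelator removal, produces a colored dimer from the wild type only.

If all three agree, repeat the time courses with stripped, chelator-free monomer, and fit a scheme in which two monomers are consumed per cluster. Keep the dimer scheme if pairing survives both mutation and verified metal removal. The metal explanation rests on limited evidence, so send both samples for elemental analysis.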